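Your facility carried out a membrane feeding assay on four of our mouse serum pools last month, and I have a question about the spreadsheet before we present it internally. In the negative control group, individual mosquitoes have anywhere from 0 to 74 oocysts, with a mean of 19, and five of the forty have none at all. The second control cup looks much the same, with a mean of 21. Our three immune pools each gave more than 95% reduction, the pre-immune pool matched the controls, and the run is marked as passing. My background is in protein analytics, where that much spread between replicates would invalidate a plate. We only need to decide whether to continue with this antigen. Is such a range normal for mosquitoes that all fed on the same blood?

Yes, that range is normal, and these results support continuing with the antigen.

Mosquitoes sharing the same blood differ in meal size and susceptibility, and only a small fraction of ingested parasites become oocysts. A few zeros and a long tail of high counts are expected. The closest equivalent to your replicate wells is the cup mean, and 19 and 21 agree well. Reductions above 95% in all three immune pools, with an inactive pre-immune pool, are far beyond that noise.

For the presentation, plot each mosquito as a dot, give the reductions with confidence intervals, and report the percentage infected separately, since it usually falls less than oocyst numbers do. The natural next step is a dilution series in an independent feed to establish potency.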